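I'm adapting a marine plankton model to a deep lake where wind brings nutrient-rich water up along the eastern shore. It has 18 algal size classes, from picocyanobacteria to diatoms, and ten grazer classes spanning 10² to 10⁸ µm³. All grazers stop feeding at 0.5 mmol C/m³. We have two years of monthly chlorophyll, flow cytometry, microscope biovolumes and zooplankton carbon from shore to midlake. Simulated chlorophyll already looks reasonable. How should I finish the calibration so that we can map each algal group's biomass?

The same chlorophyll concentration can come from very different communities, so your fit does not yet support group maps. Look first at that common feeding cutoff. Tiny cells already compete best for nutrients, and giving every grazer the same cutoff probably shelters them too much. They can then dominate even your upwelling shore, with diatoms last. Letting the cutoff rise with grazer volume allows flagellates to crop small cells while larger algae build up.

Settle this before fitting any growth rates.

1. For each grazer, calculate available food, F, by adding up the carbon of all its prey, weighted by size preference.
2. Replace 0.5 with T = a·V^0.27, where V is grazer volume in µm³ and T is in mmol C/m³. Begin with a = 0.012. Your thresholds will run from about 0.04 to 1.7.
3. Take the food above the threshold, X = max(F − T, 0).
4. Set specific ingestion to gmax·X/(X + k)·(1 − exp(−ΛX)). Keep your maximum rate gmax and half-saturation constant k, and use Λ = 1 m³/mmol C. Share the intake among prey by their contributions to F.
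5. Run this version, another with a = 0.025, which favors larger plankton, and your original as a control. Change nothing else.
6. Choose a by comparing shore-to-midlake group biomass, seasonal succession and the zooplankton-to-phytoplankton carbon ratio with your samples.

Simply moving the common cutoff up or down is unlikely to recover missing diatoms, and neither is broadening the grazers' diets.

The scaling has support from only one untuned marine model and still needs experimental confirmation, so your microscope data must decide whether it transfers to fresh water. Check the individual classes too, because some grazers may disappear and the largest diatoms may still fail to persist.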